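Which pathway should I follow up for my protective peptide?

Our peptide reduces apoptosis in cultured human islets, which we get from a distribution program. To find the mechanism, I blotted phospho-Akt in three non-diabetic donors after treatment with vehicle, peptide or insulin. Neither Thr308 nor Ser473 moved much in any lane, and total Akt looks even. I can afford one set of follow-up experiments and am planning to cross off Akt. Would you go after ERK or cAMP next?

Crossing off Akt now could discard the true mechanism on a false negative. Insulin failed too, so you have not shown that these islets can report Akt activation. Distributed human islets are frequently insensitive to insulin and IGF-1 even when the donor was healthy. Part of the reason is sustained mTOR/S6K1 feedback on IRS proteins, which could silence your peptide as well. Adding more insulin does not remove that brake.

First get a working positive control by turning mTOR down as you stimulate.

1. Let the islets recover overnight at 37°C in CMRL-1066 containing 10% serum and about 5 mM glucose.
2. Transfer 150 by hand into 1 mL of the same medium for each treatment. Leave the serum in and keep lithium out, as it can prevent the rescue.
3. Prepare vehicle, IGF-1 (100 ng/mL), the sensitizer MSDC-0160, and IGF-1 plus MSDC-0160. Titrate the sensitizer at 10, 20 and 50 µM.
4. Incubate for 90 minutes at 37°C, rinse cold, and sonicate in lysis buffer with protease and phosphatase inhibitors.
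5. At each site, divide phospho-Akt by total Akt, then by that donor's vehicle ratio. Choose the smallest dose at which the combination clearly beats vehicle and IGF-1 alone at both sites.
6. Confirm that phospho-S6 (Ser235/236) declines against total S6, and adjust the dose if it does not. LY294002 pretreatment should eliminate the Akt increase.
7. Retest your peptide with and without IGF-1, since a sensitizer can look inert alone. Also pair it with MSDC-0160, in case it acts like a ligand.

Support for this rescue comes mainly from one laboratory, and results elsewhere are mixed. Measure it in your own donors, alongside a short IGF-1 pulse after starvation, which is all you need if it proves reliable. Move on to ERK or cAMP once the peptide stays negative beside a control that works.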